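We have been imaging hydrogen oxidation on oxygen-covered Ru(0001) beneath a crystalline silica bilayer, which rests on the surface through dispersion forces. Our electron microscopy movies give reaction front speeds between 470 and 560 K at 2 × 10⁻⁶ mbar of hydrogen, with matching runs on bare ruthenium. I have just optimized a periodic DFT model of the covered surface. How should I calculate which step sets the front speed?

The usual approach is to compute one pathway with the silica either frozen or free, but each hides an assumption. Frozen silica cannot lift over adsorbates, while free silica slides to suit every intermediate, which an anchored sheet may not do. Its real alignment is unknown and can change a barrier by about 0.7 eV.

Build two series from your optimized structure. Free the whole film in one. In the other, hold each film atom at its initial x and y, leaving z free. Relax the adsorbates and upper ruthenium layers in both.

Run nudged elastic bands within each series and on bare ruthenium, using low oxygen coverage for hydrogen dissociation and intermediate coverage for water formation. Include hydrogen entry and water escape through both silica layers, since entry may control the front.

Solve the kinetics separately for each series, then scale each step's forward and reverse constants together to see which moves the front speed. Trust a controlling step that both series identify, and give ranges where they differ. Your movies may not distinguish the two treatments.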